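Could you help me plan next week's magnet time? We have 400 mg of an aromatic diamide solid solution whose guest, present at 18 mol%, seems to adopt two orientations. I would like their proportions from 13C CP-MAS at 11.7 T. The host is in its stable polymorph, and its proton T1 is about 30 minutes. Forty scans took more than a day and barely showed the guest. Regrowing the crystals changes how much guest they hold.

Protons in a rigid solid share magnetization, which probably explains why even a dry paramagnetic additive can relax the bulk. A week of averaging would not triple your signal-to-noise, so ball-mill half the batch with 1.6 mol% anhydrous CuCl2, solvent-free, at 30 Hz for 30 minutes. T1 can drop about a thousandfold with the crystal form unchanged. Experience is limited, so confirm that diffraction peaks stay put and no new phase or halo appears. Run overnight with a delay of 1.3 times the remeasured T1, and cross-check the proportions against an undoped crystal's structure.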